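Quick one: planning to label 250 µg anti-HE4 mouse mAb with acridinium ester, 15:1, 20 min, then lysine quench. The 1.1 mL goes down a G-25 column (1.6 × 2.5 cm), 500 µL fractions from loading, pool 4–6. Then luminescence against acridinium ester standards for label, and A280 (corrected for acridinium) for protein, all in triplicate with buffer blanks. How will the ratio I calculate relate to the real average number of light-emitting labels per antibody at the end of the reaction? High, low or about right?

I'll picture an acridinium molecule over those 20 minutes. It either attaches to an antibody amine, loses its NHS group to water, or survives until lysine captures it. All three products can emit light, so my first concern is whether free label reaches the pool. If roughly five of the fifteen equivalents attach, carrying over 5% of the remainder would inflate the ratio by 10%.

The bed is about 5.0 mL, with a void volume of roughly 1.5 mL. A label riding on IgG stays outside the beads and emerges from about 1.5 to 2.6 mL after loading begins, with some spreading towards 3 mL. Fractions 4–6 cover 1.5–3.0 mL, which fits well. A free label wanders through the pores and emerges mainly around 4–6 mL, and its aromatic rings tend to delay it further on Sephadex. Several percent carryover therefore seems unlikely. Leaving a little antibody behind costs yield, but removes protein and attached label together.

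Next I ask whether the bound label is still able to flash after the column and the wait in its tube. Prolonged alkalinity would hydrolyse the ester needed for emission, but brief labelling and a prompt reading in neutral or mildly acidic buffer should cost little. Any pseudobase is converted back by the usual acidic peroxide step.

Finally, could attachment make it dimmer than the standard? With a conventional acridinium NHS ester, the linker is on the phenol leaving group. Triggering releases the emitting acridone from the antibody, so I wouldn't expect the strong quenching seen with crowded fluorescent dyes.

I expect your ratio to be about right. Dilute the conjugate and fresh standards in the same buffer into the luminometer's linear range, trigger them identically, and divide the molar label concentration by the molar IgG concentration from the corrected A280.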